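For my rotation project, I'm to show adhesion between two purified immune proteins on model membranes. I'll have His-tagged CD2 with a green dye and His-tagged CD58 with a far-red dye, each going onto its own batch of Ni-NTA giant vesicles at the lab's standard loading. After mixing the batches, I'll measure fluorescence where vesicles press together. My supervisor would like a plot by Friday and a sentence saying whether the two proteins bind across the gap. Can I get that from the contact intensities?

The thing that would spoil this reading is a protein that builds contacts without its partner. Refolded, labeled class I peptide-MHC does that on these vesicles, and so does PD-L1. With either of those, or with an unfamiliar protein, I would need to look at the ligand alone before giving its receptor any credit.

My proteins, though, are CD2 and CD58. Anchored this way, neither shows clear self-binding or accumulates at contacts on its own. In fact, CD58 alone is the negative control for that problem, and this very mixture is the positive control. I can do the straightforward experiment.

First I'll coat the two batches separately and wash away unbound protein. I'll combine them in matched buffer in a passivated chamber and let them settle.

Then I'll image both channels through the middle of touching vesicles, keeping the settings fixed and the brightest contacts below saturation. I'll choose pairs with one green and one far-red vesicle, and I'll choose them by whether they touch and are in focus, so that I'm not picking only the bright ones.

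For each pair and each channel, I'll subtract background and measure the contact and a stretch of free membrane on both vesicles. Enrichment is the contact intensity divided by the sum of the two free-membrane intensities. The vesicle without that dye will add almost nothing to the sum, and membranes that just lie against each other will give 1.

Finally, I'll repeat this with fresh vesicle preparations and plot the CD2 and CD58 values for each preparation, with a line at 1.

There is no reason to add a receptor-free comparison or to hold up the plot for a self-binding screen. If both proteins are consistently enriched at the mixed contacts, I'll write that CD2 binds CD58 across the gap.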